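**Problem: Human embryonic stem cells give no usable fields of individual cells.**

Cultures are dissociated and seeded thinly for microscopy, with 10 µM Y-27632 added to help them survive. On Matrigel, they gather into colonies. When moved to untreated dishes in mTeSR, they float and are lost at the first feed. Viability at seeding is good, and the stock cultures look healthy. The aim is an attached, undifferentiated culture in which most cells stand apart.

**Cause:** Y-27632 blocks ROCK and weakens myosin II-dependent junctions, but surface and medium jointly decide the outcome. Colonies persist on Matrigel at 10 µM. Changing only the dish fails because mTeSR does not support attachment to untreated plastic.

**Remedy:** Keep the untreated dishes and switch to fibroblast-conditioned medium. Dissociate with trypsin-EDTA, plate about 10,000 cells/cm², and maintain 10 µM inhibitor throughout. Image the surface on days 2–3, and split every 3–4 days to limit clusters.

**Alternatives:** If mTeSR is required, use poly-D-lysine with 10 µM inhibitor, accepting more clustering and somewhat slower growth. If Matrigel is required, try 20 µM in conditioned medium.

**Verification:** These recommendations rest on one laboratory's work, so test your line beside a colony control. Divide the number of Oct3/4-positive cells with linear E-cadherin at shared borders by the total number of Oct3/4-positive cells. This fraction should be lower than in the control. Also confirm Nanog expression, three-germ-layer potential and the return of colonies on Matrigel without inhibitor.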